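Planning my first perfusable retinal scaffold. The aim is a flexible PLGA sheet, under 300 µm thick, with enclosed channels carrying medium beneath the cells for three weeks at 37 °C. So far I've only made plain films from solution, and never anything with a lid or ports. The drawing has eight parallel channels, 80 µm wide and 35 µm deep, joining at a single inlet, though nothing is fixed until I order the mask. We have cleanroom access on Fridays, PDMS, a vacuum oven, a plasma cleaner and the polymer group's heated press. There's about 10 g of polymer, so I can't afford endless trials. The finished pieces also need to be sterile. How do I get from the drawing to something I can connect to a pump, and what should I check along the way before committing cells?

I'd emboss one film and heat-bond a lid. Dense PLGA passes little medium, so cells fed from below need a porous or perforated lid.

1. Choose 85:15 PLGA, since 50:50 may fail within three weeks. Start soaking plain films at 37 °C now.
2. Draw branching inlets, an outlet, 1.5 mm port pads and walls at least 100 µm wide, with several copies per mask. Include a 50 µm wide version, in case wider roofs sag once warm and wet.
3. Pattern 35 µm SU-8 with recessed channels, so the PDMS cast has ridges.
4. Cast a 150 µm base and 50 µm lid, then vacuum dry for several days to prevent bubbles. A 2 cm square device uses about 0.1 g.
5. Emboss at around 100 °C for ten minutes using spacers, cool under load and punch the ports.
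6. Bond under light pressure, starting near 50 °C and rising in 3 °C steps on offcuts. Section them to check for sagging. If you cast directly on the mold instead of embossing, the channels may flatten here. Heat-pressing the dried film before demolding may prevent that, but test it on PLGA offcuts.
7. Clamp PDMS blocks holding tubing over the ports, since glue can wick into channels.
8. Sterilize with low-temperature ethylene oxide and aerate thoroughly. Autoclaving destroys PLGA, while 70% ethanol only disinfects and can distort it.

Before committing cells, perfuse sterilized devices at 1 to 5 µL/min for three weeks at 37 °C with a bubble trap. Check leaks, channel depth, effluent pH, sterility and dye passage through the lid, then test attachment on laminin-coated offcuts.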